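An immunologist might reasonably expect any T cell that can kill a tumour to multiply on meeting it. Some kill without measurably dividing, possibly because the tumour supplies too little additional stimulation. A screen for multiplication therefore discards useful cells, although some may respond to spleen cells of the tumour's tissue type.

The test demands a second ability besides the one sought, and the partner cell affects whether that ability shows.

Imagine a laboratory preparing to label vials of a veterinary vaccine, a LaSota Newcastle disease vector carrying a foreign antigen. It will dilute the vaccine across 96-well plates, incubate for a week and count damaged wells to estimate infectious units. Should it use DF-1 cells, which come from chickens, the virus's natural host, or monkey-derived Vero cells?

Here infection is the ability sought, and conspicuous damage is the additional demand. The cell line, like the T cell's partner, determines how much is revealed. If infected wells look normal, good vaccine will be labelled weak or thrown away.

No analogy can pick the line, but the available evidence, though limited, favours Vero. DF-1 may display no damage at all. Another common line, HEK293, can look adequate with a fluorescent test virus yet show only scattered rounding with a vaccine. The laboratory should grow adherent Vero in the serum-free medium VP-SFM, add the actual vaccine with 1 µg/mL TPCK-trypsin, and score cell aggregates or broken cell sheets on days 4 and 7 against trypsin-only wells.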